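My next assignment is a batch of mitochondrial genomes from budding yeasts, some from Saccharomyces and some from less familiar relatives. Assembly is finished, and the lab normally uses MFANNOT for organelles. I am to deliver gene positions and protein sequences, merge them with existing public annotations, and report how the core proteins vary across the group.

A rushed report would describe N-terminal extensions that the cells never make. If I simply picked table 3 for its name, MFANNOT would be free to open genes at AUA, a common triplet in the surrounding AT-rich DNA and not a demonstrated initiator here. Every gene could be present and free of internal stops while many starts were wrong.

The decision that matters most, then, is to take all my coordinates from a `-g 4` run. I lose nothing at the other end of the gene, as UGA remains tryptophan and the stops are identical.

That run does not tell me how each organism reads its codons. I know Saccharomyces needs table 3. For the others I'll consult Codetta or conserved sites in alignments, choosing 3 for threonine at CUN and 4 for leucine. Plenty of yeasts seem to have changed CUN without changing AUA, so I may need a custom table retaining isoleucine. I shouldn't trust calls on scarce codons too far, and further reassignments, like those in Eremothecium, can be missed.

Next I'll pull out the exons, assemble each coding sequence, and translate it with its owner's code. Those translations replace MFANNOT's, except in species that really use table 4. I'll update the table named in each exported file to match.

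For quality control, I want AUG at the head of every core gene, barring direct evidence otherwise, and lengths and N-termini that agree with curated homologs. An AUA-led overhang is my warning sign. I'd guess at a few to a few dozen extra residues, but that comes only from base composition, so I'll compare starts under both tables to find out.

Introns, truncations and readthroughs remain manual work, as would any Kazachstania frameshifts or Magnusiomyces bypassed elements. The public annotations get this whole treatment before I merge anything.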